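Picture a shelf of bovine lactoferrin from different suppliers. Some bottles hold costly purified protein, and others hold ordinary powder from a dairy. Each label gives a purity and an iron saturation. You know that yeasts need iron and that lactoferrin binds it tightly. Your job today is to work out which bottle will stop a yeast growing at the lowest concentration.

Two lactoferrins with equal room for iron can differ in potency by an order of magnitude. Pure, intact protein can lag about sixteenfold behind a fragment-rich powder, even when you strip it to lower saturation. Counting empty sites therefore cannot rank your bottles.

Look for the fragments first. Run 2 micrograms on an SDS gel, and beside it run 100, where faint pieces become visible. Confirm them by MALDI-TOF.

Next, change iron within every product. Keep some untouched. Strip some by dialysis, with a day in pH 3 citrate and a day in water. Load some with ferric nitrilotriacetate, two irons per molecule, and dialyse it. Measure protein and iron afresh, then assay everything together, reaching 1,024 micrograms per millilitre. Comparisons within a bottle reveal iron's contribution, and stripped samples from different bottles reveal the source's. One doubling settles nothing.

You may see a powder keep its activity through dialysis and lose it with iron. Fragments could still be responsible, because bags can retain them and iron may limit their release. The evidence is only a correlation across a few products, so digest the intact protein and see whether it gains strength.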